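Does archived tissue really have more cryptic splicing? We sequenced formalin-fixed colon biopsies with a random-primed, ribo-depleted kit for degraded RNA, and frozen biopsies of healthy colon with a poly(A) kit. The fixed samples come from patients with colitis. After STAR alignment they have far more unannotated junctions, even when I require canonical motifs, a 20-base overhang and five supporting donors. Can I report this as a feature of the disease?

Reporting it now could attribute to colitis introns that your aligner invented. Your depleted libraries contain more intronic repeat RNA. When an unspliced read from one repeat has mismatches, STAR may split it onto a similar copy nearby. Such junctions can pass all three of your filters, and switching to HISAT2 will not cure the problem.

Run EASTR on every BAM before counting. It aligns the 100-base windows around each junction's two ends. Where they match, it counts genomic hits for 30 bases from each matching segment, and for a hybrid of the 15 exonic bases on either side. Similarity spanning both splice sites is flagged if both segments are multicopy or the hybrid exists unspliced in the genome. Partial similarity needs stronger evidence.

Remove the flagged alignments, give each group's flagged fraction and recount distinct junctions. Preparation alone can shift that fraction severalfold. Flags indicate probable artifacts, so check that they are mostly unannotated. Because kit and disease coincide in your design, any surviving excess still needs identically prepared controls.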